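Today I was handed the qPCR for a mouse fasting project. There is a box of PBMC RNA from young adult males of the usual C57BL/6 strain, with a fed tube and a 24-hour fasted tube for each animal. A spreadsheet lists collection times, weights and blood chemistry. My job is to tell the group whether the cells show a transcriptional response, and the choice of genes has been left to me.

My instinct is to follow the released fatty acids to PPARα and measure its targets. That would suit human PBMCs, but these came from mice. At 24 hours I should expect no clear induction of Cpt1a or Slc25a20, and a reduction in Plin2. If I demanded increases, I could wrongly tell everyone that the experiment had failed.

I will follow insulin instead. Its decline dampens the SREBP-1 pathway, so my test is whether Srebf1, Insig1 and Scd1 are all lower after fasting. Experience elsewhere is inconsistent, so I will check direction and detectability on a handful of pairs first.

I also need the spreadsheet. Were the baseline mice really eating? If not, the decrease could be hidden. Did fasting lower glucose and insulin, bring β-hydroxybutyrate to about 1 mM and remove roughly an eighth of body weight?

Then I will normalize each Ct by subtracting the reference mean, take fasted minus fed as ΔΔCt, and look for 2^(−ΔΔCt) below one over the whole group. If that agrees with the physiology, I will report a response, noting that shifts in cell populations could contribute to it.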